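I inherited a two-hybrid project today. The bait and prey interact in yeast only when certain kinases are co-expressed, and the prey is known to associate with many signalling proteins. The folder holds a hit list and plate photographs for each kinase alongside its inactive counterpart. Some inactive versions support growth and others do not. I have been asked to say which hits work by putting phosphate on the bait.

My first impulse is to cross off everything that grows without catalysis. But what would I see if a kinase both linked the partners physically and modified the bait? The link could sustain growth alone, and I would cross off exactly what I am seeking. Those hits have to stay open.

I'll repeat the plates with inactive-kinase and empty-prey controls, removing only unrepeatable or prey-independent hits. Co-immunoprecipitating each kinase form with prey will tell me whether a bridge is plausible, though it cannot disqualify anything.

The verdict must come from mammalian cells. Every survivor gets three conditions at comparable expression: bait plus active kinase, bait plus dead kinase and bait plus vector. I need two numbers from each, namely phosphoprotein stain over total protein for immunoprecipitated bait, and bait retained on immobilized recombinant prey over input. A hit moves to functional testing when its active form lifts both numbers above both controls, beyond replicate noise.

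Hits that needed activity in yeast must pass too. For failures I'll write "not detected", because one new phosphate can hide among many.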